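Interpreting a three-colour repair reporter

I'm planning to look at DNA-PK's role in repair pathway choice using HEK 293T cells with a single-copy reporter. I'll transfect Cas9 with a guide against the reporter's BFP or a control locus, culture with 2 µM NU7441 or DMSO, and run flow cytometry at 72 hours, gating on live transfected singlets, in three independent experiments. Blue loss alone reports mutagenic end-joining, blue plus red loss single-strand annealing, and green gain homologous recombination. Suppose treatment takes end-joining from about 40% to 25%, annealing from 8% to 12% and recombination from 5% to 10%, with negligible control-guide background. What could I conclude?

DNA-PK promotes classical end-joining, which competes with the resection needed for annealing and recombination. Inhibiting it should therefore lower blue-only loss and raise the other two outcomes. Here end-joining falls by 15 points, while annealing and recombination together gain 9.

One concern is that NU7441 also inhibits mTOR and PI3K, which could alter growth and hence pathway choice. However, its biochemical potency against them is roughly a hundredfold or more weaker, and cellular ATP competition further limits inhibition at 2 µM. To explain doubled recombination through the cell cycle, the drug would need to greatly enlarge an already substantial S/G2 fraction. Partial mTOR or PI3K inhibition would instead tend to hold cells in G1, so it is an unlikely explanation.

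Another possibility is that treatment reduces cutting or slows the dilution of existing fluorescent protein, leaving fewer scored events at 72 hours. Explaining the end-joining decrease this way would require a loss of nearly 40%, yet total scored outcomes fall only from 53% to 47%. Annealing, which also requires fluorescence to fade, actually rises. Among scored cells, end-joining falls from about 75% to 53%, annealing rises from 15% to 26%, and recombination rises from 9% to 21%, which uniformly reduced editing cannot produce.

The supported conclusion is that DNA-PK inhibition shifts repair at this break away from mutagenic end-joining and towards homology-based repair, raising annealing about 1.5-fold and recombination twofold. This fits DNA-PK activity normally favouring end-joining over resection-dependent pathways. The remaining 25% could reflect incomplete inhibition or alternative end-joining, which the colours do not distinguish. Precise rejoining is also indistinguishable from an uncut reporter, so the figures describe net outcomes and need not balance exactly.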